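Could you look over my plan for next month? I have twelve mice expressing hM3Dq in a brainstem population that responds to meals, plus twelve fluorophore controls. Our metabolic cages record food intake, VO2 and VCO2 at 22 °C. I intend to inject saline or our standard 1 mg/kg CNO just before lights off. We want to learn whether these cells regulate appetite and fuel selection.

Run a dose series reaching down to 0.03 mg/kg, and do the main experiment at the lowest effective dose that preserves body temperature and energy expenditure. Your standard dose could activate these cells strongly enough to induce a torpor-like state, which lowers intake and respiratory exchange ratio (RER) as part of a general slowdown. Fluorophore controls would miss this because it depends on the targeted neurons.

1. Allow three days for acclimation and three for baseline recording.
2. Give vehicle and 0.03, 0.1, 0.3 and 1 mg/kg in balanced order, with recovery between sessions.
3. Record body temperature before injection and 2 and 24 hours later.
4. Plot hourly RER (VCO2/VO2) and expenditure, which is (3.941 × VO2 + 1.106 × VCO2)/1000 kcal/h for gases in ml/h.
5. Choose your working dose, and present any doses that cool the mice or cut expenditure separately.

The suggested range rests on one neuronal population, so your threshold may differ. If feeding never falls without metabolic suppression, report the two as a combined response.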